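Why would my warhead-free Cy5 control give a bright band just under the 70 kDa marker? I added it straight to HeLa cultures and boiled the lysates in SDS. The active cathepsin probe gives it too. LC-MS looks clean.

It's most likely serum albumin from the medium, at about 66 kDa. Non-quenched Cy5 cathepsin probes can label albumin without their warhead, and enough can carry over on or inside cells to give a bright band in both lanes. Why the signal survives SDS-PAGE is unclear, but it doesn't by itself mean your compounds are contaminated or swapped.

Run complete medium incubated with the control beside lysates from cells labeled with and without serum. Wash three times with PBS before serum-free labeling and again before lysis. A matching band in the medium that fades in the serum-free sample points to albumin, and labeling serum-free for an hour is your fix.

If it persists and interferes, try a quenched probe, which should stay mostly dark on albumin but may label a different set of cathepsins. Repurifying the compounds or trying sulfo-Cy5 are further options. You can still quantify the cathepsin bands around 25 to 35 kDa, provided E-64d pretreatment removes them and the control doesn't label them. Measure them individually, since the albumin band should survive inhibition and inflate whole-lane totals.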